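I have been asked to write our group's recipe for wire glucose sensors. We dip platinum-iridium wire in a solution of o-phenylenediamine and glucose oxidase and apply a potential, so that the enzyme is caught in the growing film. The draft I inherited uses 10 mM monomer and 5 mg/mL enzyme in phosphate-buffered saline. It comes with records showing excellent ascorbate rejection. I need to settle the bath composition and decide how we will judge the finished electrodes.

Those records only tell me that the film seals, which it does even at a few millimolar monomer. It could still hold very little active enzyme. The draft's high enzyme-to-monomer ratio is no reassurance, because loading can depend strongly on the monomer concentration itself. At 10 mM, I could have tens of times less sensitivity than at 300 mM, with the same blocking.

I will develop the bath in this order.

1. I will start near saturation, at 300 mM monomer, depositing at +0.7 V versus saturated calomel for 15 minutes. Any dilution will be stepwise, with glucose responses checked against undiluted controls.
2. I will save on enzyme first, since 1 mg/mL should do about as well as 5 at this monomer level.
3. I will try distilled water without added electrolyte. Sealing takes minutes instead of seconds, but relative interference may fall.

Then I will test several electrodes per recipe.

1. I will calibrate glucose toward saturation and fit current density to J = Jmax/(1 + KM/[glucose]). Sensitivity is roughly Jmax/KM. Low Jmax suggests little active enzyme, and high KM suggests hindered access.
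2. I will divide each glucose slope by that electrode's hydrogen peroxide slope, hoping for about 2%. A low ratio with a normal peroxide slope points to the enzyme.
3. I will divide coated by bare ascorbate current at 1 mM, expecting 0.1–0.3%. I will also test lower concentrations, where rankings can reverse.
4. I will pick the lowest ratio of ascorbate current to glucose current at 1 mM each. How fast the deposition current decays does not predict blocking, so I will not rank by it.

The evidence for the monomer effect is narrow and results differ between labs, so I will run the old draft alongside to confirm the direction. The lowest adequate concentration and long-term stability remain unknown.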